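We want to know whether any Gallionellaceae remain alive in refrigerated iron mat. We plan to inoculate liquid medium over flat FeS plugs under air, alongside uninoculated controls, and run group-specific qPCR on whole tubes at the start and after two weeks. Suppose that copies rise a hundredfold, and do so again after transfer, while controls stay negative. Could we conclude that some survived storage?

Leftover DNA from dead cells is the obvious objection, but it cannot multiply through two rounds of culture.

Your setup does let cells drift away from the conditions that suit them, which can hold growth down. In tubes like these, iron oxidizers probably sink with their oxides to the FeS, where oxygen is scarce. An FeS-free shelf is valuable when you need a strong enrichment, and without one a negative result would be hard to interpret.

However, you are asking only whether anything survived, and supposing a positive result. Settling may well reduce the increase, but it can't produce one from dead cells. So yes, you could conclude that the stored mat contained living Gallionellaceae. Run the flat plugs as planned, and report repeated growth with clean controls as evidence of survival.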